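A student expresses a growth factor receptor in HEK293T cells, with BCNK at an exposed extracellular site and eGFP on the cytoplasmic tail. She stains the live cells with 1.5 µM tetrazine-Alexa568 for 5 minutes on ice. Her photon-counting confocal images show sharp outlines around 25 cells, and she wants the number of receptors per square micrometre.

Counting each dye as one receptor would probably put the density about fivefold too low. The dye reports only a fraction f of receptors. Solution kinetics gives f = 1 − exp(−k[dye]t), but on cells a burst of 1-2 minutes gives way to a slow rise, leaving f near one fifth. Extra time, warmth or dye adds little, and extra dye can harm cells. We must therefore measure f.

A pixel holding N fluorophores of brightness B collects N × B × dwell time counts, so

N = mean counts / (dwell time × B).

Fluorescence correlation spectroscopy in solution, at the imaging settings, supplies each fluorophore's B as count rate / particle number. Tetrazine quenches the dye, so first react it with 500-fold excess BCNK for 30 minutes.

Apply one membrane mask to both channels. Since some eGFP is dark, the receptor number is R = N(eGFP) / 0.8. It follows that f = N(dye) / R, and equatorial density is R / (πw₀z₀), where w₀ and z₀ are the lateral and axial focal radii.

Results differ between laboratories, so check f in your own cells before relying on one fifth.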